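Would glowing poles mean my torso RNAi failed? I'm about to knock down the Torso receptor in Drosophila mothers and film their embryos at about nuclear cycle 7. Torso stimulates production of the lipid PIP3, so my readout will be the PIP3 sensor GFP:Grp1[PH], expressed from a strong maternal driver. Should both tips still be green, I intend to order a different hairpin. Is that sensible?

You could end up throwing out a perfectly good hairpin. At high expression, this sensor marks both tips of early fly embryos even when maternal Torso is missing altogether.

Find out what complete loss looks like in your line. Take side views of a few embryos from torso mutant mothers and a few from true wild type, before cycle 9 and at the same settings. Dark mutant tips mean your assay is usable.

If the mutants glow too, give them a membrane marker and lower PI3K, which makes PIP3, because the source of that glow is unsettled. Sensor that declines against the marker suggests actual PIP3. A marker that piles up at the tips just as much means you should use sensor divided by marker. If you see neither, lower expression or a different sensor is the next thing to try.

To judge the RNAi itself, stain cycle 13–14 embryos for activated ERK, a separate Torso output that does leave the poles after knockdown. If wild type has polar staining and yours has none, keep the hairpin.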